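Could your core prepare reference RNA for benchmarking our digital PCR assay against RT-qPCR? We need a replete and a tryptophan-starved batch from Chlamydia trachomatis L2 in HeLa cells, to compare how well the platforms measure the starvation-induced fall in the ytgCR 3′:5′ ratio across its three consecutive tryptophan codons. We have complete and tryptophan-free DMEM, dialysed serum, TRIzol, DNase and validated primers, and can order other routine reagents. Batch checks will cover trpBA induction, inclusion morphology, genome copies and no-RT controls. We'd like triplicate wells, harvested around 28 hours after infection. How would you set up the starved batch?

The fall in the ytgCR ratio depends on ribosomes stalling at the three tryptophan codons, with consequent loss of downstream RNA. The batch therefore needs a real shortage of charged tryptophanyl-tRNA inside bacteria that are still transcribing.

Would washing into tryptophan-free DMEM achieve that? Dialysed serum removes the main outside source, but HeLa cells retain a pool and keep releasing tryptophan through protein turnover. Cycloheximide, often added routinely to infections, would leave still more for the bacteria. A medium change alone therefore risks only partial limitation.

Could such a batch pass every check? Yes, because trpBA is derepressed when TrpR loses its tryptophan corepressor, which need not coincide with sustained stalling. Smaller inclusions and fewer genomes show impaired growth, and no-RT controls exclude DNA contamination. All could look right while the ratio barely moves, leaving the platforms with no useful difference to measure.

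Interferon gamma would deplete the host pool, but its effect depends on pretreatment, lot and cell responsiveness. Indolmycin is more direct, since it inhibits bacterial tryptophanyl-tRNA synthetase. It competes with tryptophan, so it should work best in the depleted medium. Because you need reference RNA for a platform comparison, inducing the shortage with a drug is acceptable.

Timing matters too. Treating at infection would leave little bacterial RNA, whereas waiting until about 14 hours allows reticulate bodies to multiply first.

I would grow both batches in complete medium with dialysed serum and no cycloheximide. At 14 hours, wash both, return the replete wells to complete medium with vehicle, and give the starved wells tryptophan-free DMEM with dialysed serum and about 120 µM indolmycin as a starting dose. Harvest the triplicates into TRIzol at 28 hours.

Before release, measure the ratio itself on a small portion of each RNA. If the fall clearly exceeds replicate scatter, aliquot the batches for both platforms. Otherwise, remake the starved batch with more indolmycin.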